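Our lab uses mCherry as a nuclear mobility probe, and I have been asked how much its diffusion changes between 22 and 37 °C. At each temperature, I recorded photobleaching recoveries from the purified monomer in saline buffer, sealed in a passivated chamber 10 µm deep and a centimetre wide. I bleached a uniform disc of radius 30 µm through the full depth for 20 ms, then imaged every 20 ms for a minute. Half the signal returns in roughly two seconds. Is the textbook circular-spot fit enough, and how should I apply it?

**Best answer:** Fit a single diffusion coefficient to each curve with the ordinary circular-spot formula, because your sample meets its assumptions.

That choice can mislead inside nuclei, where a slowly moving few percent would bleach more than their share and alter the fitted D without any change in the fast majority. Findings on whether free fluorescent protein behaves that way vary between labs, so check the residuals for it when you return to cells. Your present sample is pure monomer in buffer between passivated surfaces, which leaves nothing to create a slow population. The bleach also lasts only about a hundredth of the half-time, so little diffusion happens during it.

1. Subtract the background from every frame. Divide the spot intensity by that of a distant, unbleached region to correct for fading, and scale the pre-bleach value to one.

2. Set time zero at the end of the bleach, and confirm the disc radius, w, from the first image. Take care here, because a 10% error in radius gives about a 20% error in D.

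3. Fit F(t) = F₀ + (F∞ − F₀) exp(−2τ/t)[I₀(2τ/t) + I₁(2τ/t)] by least squares. F₀ is the intensity just after bleaching, F∞ is the plateau, τ is the diffusion time, and I₀ and I₁ are modified Bessel functions. Use the entire recording.

4. Calculate D = w²/(4τ). You can check the arithmetic against D ≈ 0.224w²/t½, where t½ is the half-recovery time.

5. Inspect the residuals as a matter of routine, and make sure the dark spot stays centred, since drift would indicate flow.

6. Average D within each independent preparation, and report the ratio between temperatures with a confidence interval based on those preparations.

Diffusion scales with absolute temperature divided by viscosity, so expect D to be roughly 40 to 50% higher in the warmer buffer. You can take that difference at face value.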